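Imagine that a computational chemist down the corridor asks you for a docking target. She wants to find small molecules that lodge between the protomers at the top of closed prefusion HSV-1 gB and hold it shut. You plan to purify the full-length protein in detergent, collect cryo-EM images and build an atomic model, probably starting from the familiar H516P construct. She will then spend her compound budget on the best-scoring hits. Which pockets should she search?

Her pockets are decided when you pick the plasmid. H516P traps this protein in an open, primed conformation, and so does N511P. You could get a beautiful map, see that it isn't postfusion, and hand her an apex that has already cracked apart. She would then buy compounds chosen to fit the wrong shape.

So leave the central-helix prolines out. You might worry that unmodified gB will collapse, but about three-quarters or more of it is closed. If you needed a uniformly closed sample, say for a later binding assay, you would add the S392C/A527C disulfide alone. That distorts the loop carrying residue 392, though, and docking depends on native geometry.

For her model, then, express wild type. Set aside the postfusion particles, subclassify the rest in three dimensions, and compare each class with the closed and open wild-type models. Reject classes with a kink near residue 511. Refine the one with straight, tightly packed helices and a sealed apex, and have her search the pockets in that structure.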